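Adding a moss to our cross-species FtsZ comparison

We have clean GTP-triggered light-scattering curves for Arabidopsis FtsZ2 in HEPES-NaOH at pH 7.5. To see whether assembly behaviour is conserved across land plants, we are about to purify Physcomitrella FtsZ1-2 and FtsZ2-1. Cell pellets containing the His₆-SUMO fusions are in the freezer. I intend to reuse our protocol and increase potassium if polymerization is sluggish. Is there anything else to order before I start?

Best answer: Order glycine and KOH. Unlike your Arabidopsis protein, this pair aggregates at neutral pH. Extra potassium precipitates them too, and sodium inhibits them.

Break the cells directly into 25–50 mM glycine-KOH pH 9.5, 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol, and supply 0.5 mM GDP during SUMO removal. Before dialysis, try each isoform at pH 9.5 with 150 mM KCl and at pH 10.5 with 50 mM KCl, keeping the condition with more soluble protein after centrifugation.

Record your curves in **37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol**, using 7.5 µM protein and 5 mM GTP at 25 °C. A lag is normal for either isoform alone, so resist lowering the pH or adding salt to hurry it. Experience with this recipe is narrow, so check by negative staining that filaments form only with GTP.

Arabidopsis FtsZ can stay in conventional buffer, but you then cannot attribute rate differences to species alone.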